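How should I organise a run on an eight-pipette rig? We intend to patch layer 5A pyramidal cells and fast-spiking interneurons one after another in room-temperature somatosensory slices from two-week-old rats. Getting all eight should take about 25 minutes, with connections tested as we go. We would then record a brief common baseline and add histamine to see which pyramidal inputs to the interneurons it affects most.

Give every pyramidal cell its own clock, starting at break-in. In rat somatosensory pairs, these layer 5A responses grow almost twofold over 20–30 minutes because the recorded pyramidal cell releases more transmitter, whereas layer 2/3 responses generally don't. A brief shared baseline catches your inputs at different stages, mimicking differences in histamine sensitivity.

Record each connection's initial properties immediately, and follow some clusters untreated to see the time course. Match recording times and stimulation across groups. Keep stimulating until the last pyramidal cell has had 30 minutes, then add histamine after 50–100 flat sweeps.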